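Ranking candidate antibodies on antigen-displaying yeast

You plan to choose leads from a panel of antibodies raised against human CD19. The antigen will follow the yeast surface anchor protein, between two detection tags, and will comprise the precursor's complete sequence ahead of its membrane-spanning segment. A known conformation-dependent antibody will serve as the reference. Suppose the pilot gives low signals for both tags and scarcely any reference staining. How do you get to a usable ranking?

A ranking made now would discard good conformational antibodies as nonbinders, and a quick verdict that CD19 simply cannot fold on yeast would miss a removable part of the failure. This insert carries the native signal peptide and a short, largely hydrophobic membrane-proximal stretch. Keeping them greatly diminishes both tags and takes conformational binding almost to nothing. The stretch is damaging even by itself.

Dividing by tag signal cannot recover a ranking from staining that is near background. And if, as seems likely, the segments also spoil folding, equal amounts of displayed protein need not offer equal amounts of intact epitope.

1. Rebuild the antigen. Alongside the original, make one version without the signal peptide, one without the stretch, and one without either. The last spans P20 to P278.
2. Induce all four on three independent occasions. Overnight at 20 °C in SG-CAA is suitable.
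3. Stain for both tags and the reference for 30 minutes at 4 °C. For an HA tag, use 10 nM anti-HA, with the other reagents at 67 nM.
4. Carry forward the best version for display and conformational binding. For this fusion, expect it to be the one lacking both segments.
5. Expect reference staining to remain weak even when the tags recover. That shortfall arises from the ectodomain's own limited stability and folding, and further cutting risks structural cysteines and epitopes.
6. Randomly mutagenize the trimmed insert at about three nucleotide changes per gene, and sort for reference binding relative to display. Expect gains of around tenfold or more.
7. Verify that the reference reports folding. Hold cells for 10 minutes on ice or at 45, 55, 65 or 75 °C, cool them, and check that heating reduces staining.

Rank the panel on a trimmed, stabilized variant, and confirm the leads on cells bearing native CD19, since substitutions can change an epitope.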